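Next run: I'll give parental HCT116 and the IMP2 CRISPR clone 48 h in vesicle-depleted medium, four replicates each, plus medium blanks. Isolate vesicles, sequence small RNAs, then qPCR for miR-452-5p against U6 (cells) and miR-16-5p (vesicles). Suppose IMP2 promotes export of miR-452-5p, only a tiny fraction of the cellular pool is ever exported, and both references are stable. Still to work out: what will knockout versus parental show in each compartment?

It helps to put export beside the other ways a cell loses this microRNA. HCT116 cells double roughly daily, so growth alone dilutes the pool by about 3% an hour, with degradation on top. Suppose, for illustration, that export removes 1% of the pool per day. Even abolishing it would raise the cellular level by only about 1 to 2%, or around 0.02 cycles, against ordinary qPCR scatter of roughly 0.2 cycles. For retention to double the cellular level, export would have to match dilution and degradation combined, which your premise excludes.

The vesicles behave differently because export is their entire supply. Halving the loading rate roughly halves their miR-452-5p relative to miR-16-5p, adding about one cycle. Collecting for 48 hours builds up material without erasing that ratio, and a simple difference in vesicle yield normalises out.

I also considered whether your single clone might have its own peculiarities. It could shift miR-452-5p expression independently of IMP2, but hiding a twofold export defect would take an opposing change of about twofold in this particular microRNA. Nothing suggests that, so it doesn't alter the prediction. Altered expression should also show in your cellular measurement, while rescue or a second clone would strengthen the eventual attribution to IMP2.

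Expect miR-452-5p to be lower in knockout vesicles relative to miR-16-5p, with sequencing pointing the same way, and essentially unchanged in knockout cells relative to U6. The size of the vesicle drop depends on how much export requires IMP2, and it can be quantified as long as the signal stays above your medium blanks. The vesicle-to-cell ratio will fall, and a lack of cellular accumulation is no evidence against an export role. If the cells do show a clear change, look to altered production, stability or a clonal effect, because retained cargo is too small to account for it.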